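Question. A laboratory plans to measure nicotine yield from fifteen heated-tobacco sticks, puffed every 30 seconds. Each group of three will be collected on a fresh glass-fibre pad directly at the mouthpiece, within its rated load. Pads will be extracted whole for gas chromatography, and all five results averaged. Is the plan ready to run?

Model answer. The sample meets a large surface, and surfaces can hold molecules assumed to remain free. The dye indocyanine green, for example, gives a shifted spectrum in narrow PTFE tubing, probably by gathering on the wall.

To lower a yield, however, retention must keep nicotine from being measured. That can happen ahead of an online analyser, where successive sticks read lower and later, probably because deposits absorb nicotine. There, only early sticks on a clean path should be trusted.

Here no sampling line precedes the pad, and the deposit itself is analysed. The plan is ready. Extract each pad, divide its nicotine by three, and report the mean and spread of all five results.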